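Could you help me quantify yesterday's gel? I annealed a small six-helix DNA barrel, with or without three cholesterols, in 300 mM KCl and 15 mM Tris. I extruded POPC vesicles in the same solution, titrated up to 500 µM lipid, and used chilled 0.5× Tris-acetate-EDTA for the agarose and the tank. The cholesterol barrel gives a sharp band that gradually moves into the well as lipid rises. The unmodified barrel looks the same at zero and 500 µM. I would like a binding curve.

You can analyze this gel in the ordinary way. These assays can overstate anchoring when magnesium, from either the folding mixture or the electrophoresis buffer, bridges DNA to zwitterionic lipids. Your barrels and vesicles were made in KCl and run in plain TAE, so there is no magnesium to remove and no reason for a buffer exchange.

1. Use an unsaturated image, draw equal boxes around the free bands, and subtract the local background.
2. Call the cholesterol barrel's intensity without lipid I₀, and calculate 1 − I/I₀ for every other lane in its series.
3. Plot those fractions against lipid concentration, and repeat with independent preparations to estimate the uncertainty.
4. Include a longer incubation in one repeat to see whether binding has leveled off.

Magnesium-free assays have not behaved equally well in all hands, so keep checking the unmodified barrel on each gel. Its unchanged band here supports attributing the shift to cholesterol. Describe your curve as membrane association, because showing insertion would take dye influx or current recordings.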